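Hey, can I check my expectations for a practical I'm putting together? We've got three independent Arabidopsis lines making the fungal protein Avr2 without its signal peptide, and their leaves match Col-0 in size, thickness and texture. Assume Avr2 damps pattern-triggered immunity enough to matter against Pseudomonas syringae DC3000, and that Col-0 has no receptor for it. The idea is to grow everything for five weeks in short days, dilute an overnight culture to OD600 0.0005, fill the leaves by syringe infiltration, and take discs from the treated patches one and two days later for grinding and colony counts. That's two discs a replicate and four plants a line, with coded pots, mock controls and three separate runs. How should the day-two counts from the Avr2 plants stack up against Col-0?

I start from what the bacteria meet inside the leaf. An OD600 of 0.0005 is roughly a few hundred thousand cells per mL, a low dose that leaves room for several logs of growth. Avr2 without its signal peptide stays inside the plant cells, where it can damp immune signalling, and with no receptor in Col-0 it shouldn't trigger resistance.

I do wonder whether the syringe could deliver more bacteria to one genotype, so that the counts just reflect the starting dose. But a fully flooded patch takes up a volume set by its air space, and these leaves match in size, thickness and texture. To fake a severalfold difference, they would need to hold severalfold more liquid, whereas I'd expect a few tens of percent at most. Day-zero discs would confirm that, but I don't see a real threat.

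Could DC3000's own effectors mask the benefit, or could both genotypes hit a ceiling? Its effectors already suppress immunity, which probably limits the gap, but you've stipulated that Avr2 adds enough to matter. At this dose, Col-0 should generally still be below its maximum load on day two, and your day-one samples give an earlier comparison.

So I'd expect the Avr2 plants to give higher day-two counts than Col-0, as a rough estimate three- to tenfold, or half a log to one log per unit leaf area. All three lines should shift the same way, by amounts that may vary with expression, and the day-one gap will probably be smaller. I'd run it as planned.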